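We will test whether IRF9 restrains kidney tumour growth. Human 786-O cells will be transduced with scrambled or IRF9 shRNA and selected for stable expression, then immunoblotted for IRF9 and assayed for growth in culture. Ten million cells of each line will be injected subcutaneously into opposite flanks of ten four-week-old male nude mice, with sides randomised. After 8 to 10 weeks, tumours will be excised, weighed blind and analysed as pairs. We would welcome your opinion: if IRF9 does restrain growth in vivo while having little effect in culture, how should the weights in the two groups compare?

Let's start with what the balance measures: tumour cells plus stroma, fluid and dead tissue. For the last three to mislead us, they would have to differ consistently between the lines and account for much of the weight gap. That is unlikely for a substantial difference, and a section through each tumour will show us.

Next, could the host hide the effect? Nude mice lack mature T cells, and mouse type I interferon acts poorly on human receptors. However, 786-O cells can supply their own interferon, and the mice retain innate immunity, so IRF9 still has ways to act. We would only miss restraint that needs T cells or host interferon.

Now suppose IRF9 does nothing. We should see paired differences scattered around zero, unless the hairpin has another growth-promoting target. Similar growth in culture argues against a general fitness artefact, although a second hairpin or rescue would secure the attribution.

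So, if the hypothesis holds, we expect the IRF9-knockdown tumours to be heavier than their scrambled partners in most mice, with a mean paired knockdown-to-control ratio above one, despite similar growth in culture. Blotting the excised tumours will confirm that the knockdown lasted.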